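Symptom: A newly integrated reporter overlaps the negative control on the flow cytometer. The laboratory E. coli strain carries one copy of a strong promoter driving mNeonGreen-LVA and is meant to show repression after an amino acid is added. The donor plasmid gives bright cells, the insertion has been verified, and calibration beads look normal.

Most people first raise the detector voltage, which amplifies autofluorescence too. Suspect the degradation tag instead. Tags that work on plasmids, including the intermediate AAV, can leave single-copy reporters dark. Run an untagged version at the same locus. If that fluoresces, replace LVA with ASV. Because mNeonGreen responds unusually strongly to tagging, expect even this slow tag to give a half-life of roughly an hour while preserving over half the signal. Reports are mixed, so verify separation from nonfluorescent cells and time the decay after translation arrest.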